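Anyone fishing for binding partners in cell extract would assume that cold and standard inhibitors keep proteins safe. Yet a truncated bait can disappear during hours with the beads, possibly through the poorly inhibited proteasome, making the deleted region seem essential. An overlooked activity can rewrite a sample during handling.

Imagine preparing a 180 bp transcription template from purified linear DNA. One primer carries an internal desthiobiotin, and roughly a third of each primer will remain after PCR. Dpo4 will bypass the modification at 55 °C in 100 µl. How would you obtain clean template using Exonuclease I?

The next incubation would inherit a functioning enzyme and its substrates, which will not sit idle merely because their step is over.

- The cell extract matches the bypass mixture.
- The protein-degrading activity matches Dpo4.
- The bead incubation matches the 37 °C digestion.

Here the enzyme builds, so the error is extra DNA mistaken for template. Primers pair on cooling, and Dpo4 can convert them into double-stranded dimers before the exonuclease destroys them.

Adding a proteasome inhibitor may protect the bait, whereas this problem calls for separation. Run the finished bypass reaction through a column at once, discarding polymerase and dNTPs. Make the eluate 100 µl in 1X ThermoPol buffer, digest with 0.5 µl of Thermolabile Exonuclease I for 4 minutes, heat-inactivate and repurify. Direct digestion is appropriate only when PCR leaves primers undetectable.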